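How much does an encouraging marker actually promise? I have been reading about mouse pancreatic organoids coaxed back toward making digestive enzymes. Two drugs start the conversion but, for unknown reasons, hold back maturation if left in. Duct markers fall whether or not the drugs are withdrawn, so only the enzyme genes expose the poorer schedule.

Then there are mice whose blood vessel lining cannot secrete Wnt signals. Some of their liver cells still stain for the enzyme that makes carbon tetrachloride harmful, yet a single dose can leave no detectable injury. Possibly those cells activate too little of it.

The mechanisms needn't be related. Each marker reports one requirement of an outcome that has several.

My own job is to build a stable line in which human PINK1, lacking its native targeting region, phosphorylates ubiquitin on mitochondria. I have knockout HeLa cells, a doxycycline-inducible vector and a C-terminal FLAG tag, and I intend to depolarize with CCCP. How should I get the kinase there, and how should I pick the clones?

Getting there is also just one requirement. If I chose an outer membrane anchor and kept the brightest clones, FLAG would be my falling duct marker, or my stained liver cell, and I could bank a useless line. OPA3-anchored PINK1 can be plentiful without detectable ubiquitin or Parkin phosphorylation, even after depolarization, probably because it bypasses the TOM import complex. Other labs report Parkin recruitment by anchored fusions, so I must check in my own cells.

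Both cases in my reading are fixed by rescheduling, whereas mine depends on construct design. I'll send PINK1(111–581) through TOM with an HSP60 presequence, keeping Ile111 onward because the opening helix is predicted to pack against the C-terminal extension. I'll run it beside wild type, inactive D384A and an anchored version, with vehicle or 10 µM CCCP for three hours, and pick clones by phospho-Ser65 ubiquitin.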